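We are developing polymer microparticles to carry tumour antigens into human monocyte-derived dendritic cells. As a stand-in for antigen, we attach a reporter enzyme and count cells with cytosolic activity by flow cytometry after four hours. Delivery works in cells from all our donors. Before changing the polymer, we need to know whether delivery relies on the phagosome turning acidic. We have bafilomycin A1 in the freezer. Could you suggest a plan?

The usual first move is to add 0.5 µM bafilomycin and read unchanged delivery as pH independence. However, that dose can leave dendritic cell phagosomes slightly acidic and permit escape that ammonium chloride prevents. Support for this is limited and inconsistent across labs, so establish whether it applies to your human cells.

1. Start with acidification, because the interpretation rests on it. Couple pHrodo to matching particles and coat them with ovalbumin. Sample untreated, vehicle and inhibited cells throughout the four hours, since primary cells may keep phagosomes near neutral anyway. Stain with anti-ovalbumin on ice to exclude external particles, then immediately run the live, chilled cells.

2. At each time, calculate (drug signal − starting signal)/(vehicle signal − starting signal). This estimates the response that survived inhibition. Obtaining pH values requires ionophore calibration in known buffers. If that shows full neutralisation throughout, leftover acidity is no concern.

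3. Add the other essential control, ammonium chloride. Find the lowest concentration that flattens the pHrodo curve, keep it present at every stage, and confirm that it spares the enzyme readout. Measure delivery with vehicle, bafilomycin and base in parallel.

4. Determine your sensitivity by reducing the enzyme per particle at constant total protein and comparing cells holding one particle. A twofold cut may cost only a few percentage points of positive cells.

5. Read the outcomes together. If neither agent reduces delivery and neutralisation is verified, acidification is dispensable within your sensitivity. If both block it, a requirement is supported. If delivery survives partial neutralisation by bafilomycin but fails in base, a mild pH drop may matter. That pattern gives neither proof nor a pH threshold, and the base also causes swelling and alters trafficking.

Should you end up with only a null bafilomycin result, tell your chemists no more than that strong acidification seems unnecessary.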